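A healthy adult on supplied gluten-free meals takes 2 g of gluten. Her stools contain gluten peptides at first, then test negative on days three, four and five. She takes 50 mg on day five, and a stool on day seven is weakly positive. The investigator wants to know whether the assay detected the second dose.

1. Had the first dose cleared by day five?

We cannot tell. Gram doses can reappear after several negative days, a week or more after ingestion.

2. Does the weak signal identify the small dose?

It does not, because delayed excretion produces similarly low concentrations.

3. How should the result be scored?

Compare it with both windows: 0.5–3 days after 50 mg and 0.5 to at least 8 days after 2 g. It fits both, so record "indeterminate, possible carryover". These windows have limited support, and controls given only the first dose would check them.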